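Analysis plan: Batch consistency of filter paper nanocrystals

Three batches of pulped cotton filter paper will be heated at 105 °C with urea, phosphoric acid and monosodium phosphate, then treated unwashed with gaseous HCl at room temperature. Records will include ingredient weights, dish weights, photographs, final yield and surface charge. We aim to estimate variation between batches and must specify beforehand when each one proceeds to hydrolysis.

Readiness will be judged by mass loss. Appearance will not count, because dry, white, undercured paper can blacken instantly and permanently in HCl.

We will plot net mass over starting dry solids twice daily, budgeting 72 hours of ventilated heating for urea and its labile products to decompose. A batch qualifies once its linear decline has ended and the curve is nearly level, close to 1 − (urea mass / starting dry solids). Since no residue threshold is established, a small aliquot will be gassed first. Blackening will trigger further curing of the remainder.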